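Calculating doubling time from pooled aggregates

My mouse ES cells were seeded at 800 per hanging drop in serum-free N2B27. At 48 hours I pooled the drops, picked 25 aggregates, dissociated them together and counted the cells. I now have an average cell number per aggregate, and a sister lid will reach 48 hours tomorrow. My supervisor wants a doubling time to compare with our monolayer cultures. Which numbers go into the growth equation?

The usual calculation divides final cells per aggregate by cells seeded per drop, which wrongly gives every aggregate 800 founders. That works for single aggregates formed in serum with LIF or in round-bottomed wells. N2B27 drops typically share their cells among several unequal aggregates, so you would tend to understate growth and overstate doubling time.

Photograph about ten intact drops tomorrow and obtain the mean aggregate count, k. The average starting number is at most 800/k. If k were four, using 800 would understate expansion at least fourfold for a representative sample. Measure k yourself, as the available evidence is slight and gives no dependable value.

Your 25 picks may also favour large aggregates, which k cannot correct. It is safer to harvest everything from a known number of sister drops and count the cells. Calculate F = total cells ÷ (drops × 800), allowing for collection losses. Provided F exceeds one, the net doubling time is 48 hours ÷ log2(F). This includes cell death and needs no assumption about how the cells were grouped.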